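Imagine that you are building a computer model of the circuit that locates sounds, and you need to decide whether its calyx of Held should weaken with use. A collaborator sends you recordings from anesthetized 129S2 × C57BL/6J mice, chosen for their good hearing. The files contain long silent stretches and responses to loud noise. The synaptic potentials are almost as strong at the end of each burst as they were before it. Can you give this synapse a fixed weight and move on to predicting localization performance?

The detail to catch is the hybrid background. These neurons fire around 60 times a second in silence, at least double the rate in C57BL/6J. Your baseline probably comes from a synapse that is already depressed, so a fixed weight could fail badly for quieter inputs.

With simple depletion, strength during sound divided by baseline is (1 + fτ × spontaneous rate)/(1 + fτ × evoked rate), where f is the fraction spent per spike and τ is the recovery time constant. Raise the spontaneous rate and the ratio approaches one, with the release machinery unchanged.

So ask for recordings from C57BL/6J mice aged 30–60 days, especially from cells below 20 Hz. For each, divide the mean maximum EPSP slope in the final 50 ms of a 400 ms burst by its pre-sound value. Expect about 0.6 in quiet cells. Estimate recovery from paired bursts, and give each simulated input its own spontaneous rate.

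Tonic depression is an inference from limited evidence, so plot the ratio against spontaneous rate and see whether it climbs.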